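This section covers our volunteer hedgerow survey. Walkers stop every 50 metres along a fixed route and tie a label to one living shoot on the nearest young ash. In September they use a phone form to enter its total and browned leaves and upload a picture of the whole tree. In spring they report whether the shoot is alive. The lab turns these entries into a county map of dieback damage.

1. Ask volunteers to label a branch tip and record where it arises. Otherwise they may choose handy collar sprouts on the sickest trees.
2. Flag every shoot with more than 20 leaves, and check its origin in the picture. Such vigorous shoots can stay green and survive under a dead crown, so a simple average can make the worst hedges look healthy.
3. Graph browning and death against leaf count and origin within routes and years. The cutoff has limited support, and weak sprouts may behave differently.
4. Enter deaths from girdling below the annual growth as missing, because the infection may have started elsewhere.
5. Build the map from ordinary shoots, and tabulate flagged shoots separately. This step matters most, because it keeps routes comparable. Where only sprouts were labelled, display crown damage so that those trees still appear.
6. Redraw the map with all shoots included, to identify routes whose rating depends on sprouts.
7. Move labels from dead shoots to ordinary branches, and from dead trees to symptomatic ones. This stops the survey drifting toward sprouts and tolerant trees.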